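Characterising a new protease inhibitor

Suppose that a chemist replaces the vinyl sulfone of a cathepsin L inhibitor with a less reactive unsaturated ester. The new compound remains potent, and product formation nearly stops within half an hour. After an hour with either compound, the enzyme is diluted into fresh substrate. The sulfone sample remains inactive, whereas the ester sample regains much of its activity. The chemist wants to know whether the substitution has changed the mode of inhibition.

These observations leave the mechanism undetermined. In the working model E + I ⇌ EI ⇌ EI* → E–I, every bound form is inhibited, but only the last is permanent. Progress curves can therefore flatten hours before the final step is complete, and cannot set the waiting time.

The remedy is to compare preincubations of 1 and 12 hours, using, for example, 100 nM enzyme and 500 nM inhibitor. Give each duration its own vehicle control and reversible and irreversible standards. Cathepsin L may lose nearly half its activity overnight unaided, so a fresh control exaggerates inactivation. Dilute 100-fold into substrate at about five times Km, and express the final rate as a fraction of the equally aged control rate.

A substantial, unchanging fraction supports reversibility over that period. A fraction that approaches zero suggests slow irreversible inactivation. This remains an inference, because reversible aldehydes can also recover poorly. Inspect the traces for upward curvature, and test the adduct's stability by native mass spectrometry after removing free inhibitor. Twelve hours is a first choice that requires stable reagents, and the time used should always be reported.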